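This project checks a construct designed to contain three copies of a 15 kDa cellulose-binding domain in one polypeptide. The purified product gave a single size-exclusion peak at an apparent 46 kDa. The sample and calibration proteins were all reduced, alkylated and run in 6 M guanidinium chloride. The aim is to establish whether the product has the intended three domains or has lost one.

We will read the mass from the calibration curve and divide by the domain mass. Such ratios can mislead for folded assemblies, where shape, dissociation on dilution or a strain-specific disulfide can make one oligomer elute like another. Here, both sample and standards are unfolded chains with blocked cysteines. No assembly survives, and elution tracks chain length. The ratio of 46 to 15 is close to three, and a two-domain product would elute near 30 kDa. We will report the intended three-domain chain without further mass measurements.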